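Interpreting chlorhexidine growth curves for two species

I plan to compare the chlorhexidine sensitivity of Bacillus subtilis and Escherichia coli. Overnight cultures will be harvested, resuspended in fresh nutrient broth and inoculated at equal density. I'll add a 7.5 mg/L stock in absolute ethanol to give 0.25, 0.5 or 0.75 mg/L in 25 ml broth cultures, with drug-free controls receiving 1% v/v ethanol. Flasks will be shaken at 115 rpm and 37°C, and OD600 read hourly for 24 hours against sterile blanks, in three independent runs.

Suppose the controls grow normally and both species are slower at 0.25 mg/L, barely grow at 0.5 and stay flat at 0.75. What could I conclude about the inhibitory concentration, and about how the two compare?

The stock is so dilute that reaching 0.25, 0.5 and 0.75 mg/L takes 0.83, 1.67 and 2.5 ml per 25 ml culture. That gives about 3.3%, 6.7% and 10% ethanol, against 1% in the controls. Ethanol alone typically slows both species at 3–4%, severely inhibits them around 6–7% and stops growth by 10%, so it could produce your entire pattern. Chlorhexidine may contribute, but its dose rises in step with the solvent.

You could therefore conclude neither an inhibitory concentration for chlorhexidine nor that the species are equally sensitive. To find out, use a 75 mg/L stock and bring every flask, including controls, to 1% ethanol.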